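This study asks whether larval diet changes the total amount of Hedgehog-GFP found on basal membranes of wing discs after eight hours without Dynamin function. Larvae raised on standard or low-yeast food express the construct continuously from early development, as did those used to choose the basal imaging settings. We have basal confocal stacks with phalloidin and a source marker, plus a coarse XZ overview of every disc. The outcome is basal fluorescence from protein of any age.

**Rationale.** Basal imaging misleads when a pattern from constitutive expression is used to locate newly made Hedgehog. Protein induced together with a block forms apically biased puncta and lacks the basal buildup. Here, the settings were chosen under the same continuous expression used in the study, and the accumulated basal pool is itself the outcome. We will therefore use ordinary basal intensity measurements, with no timed induction.

**Procedure.**

1. We will code the files to conceal diet and confirm that laser power, gain and mounting orientation match. Folded, torn or saturated discs will be excluded before decoding.
2. We will locate the basal surface from phalloidin and use each XZ overview to confirm that the stack contains it.
3. We will draw a receiving region of fixed width and depth beside the marked source, without viewing GFP. Cortical phalloidin will define the membrane mask.
4. We will calculate mean GFP intensity within the mask and subtract background from identically imaged discs lacking GFP. Intensity suits this continuous labelling better than particle counting.
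5. Each larva will contribute one value. We will estimate the difference between diets with a 95% confidence interval, including preparation day in the model, and plot every value.
6. We will check that developmental stage, tissue thickness and time at room temperature before fixation are comparable. Thickness can affect signal loss with depth, and cooling can partly release a temperature-sensitive block.

**Interpretation.** A difference will be reported as a change in basal accumulation of tagged, Gal4-driven Hedgehog under continuous expression and blocked endocytosis. It could arise from production, retention or redistribution, which this measurement does not separate. Fixation may remove thin basal protrusions, so the outcome covers only preserved membranes. We will draw no conclusion about the route by which the protein arrived.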